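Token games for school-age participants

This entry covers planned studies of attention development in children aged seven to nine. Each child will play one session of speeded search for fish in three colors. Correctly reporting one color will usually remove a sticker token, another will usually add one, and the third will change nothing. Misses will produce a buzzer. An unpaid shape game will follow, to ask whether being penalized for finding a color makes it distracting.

Most people would first deduct extra tokens for misses to keep children playing. That makes finding the costly fish a way to save tokens, which rewards attention to it.

1. Keep the buzzer and charge nothing for misses, so that answering remains the worse deal. Adults in a single session of color search with 10-cent stakes and negative miss feedback still average about two-thirds correct on the losing color, with a late decline.
2. Always show the color with the fewest correct answers, settling ties randomly. This equates successful practice.
3. Pilot the entire game, because children playing for stickers might give up where adults continue. Graph accuracy and timeouts by child, color and block. Ask which fish took tokens and whether they let it go.
4. Compare distraction with the trained neutral color, since a new color lacks any history as a target. In the adult task, loss and neutral colors distract about equally.
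5. Act on the pilot. If answering collapses, try smaller stakes or a shorter game first. If neither play nor answers reveal learning, strengthen training. If children learn the loss and keep answering, run the study.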